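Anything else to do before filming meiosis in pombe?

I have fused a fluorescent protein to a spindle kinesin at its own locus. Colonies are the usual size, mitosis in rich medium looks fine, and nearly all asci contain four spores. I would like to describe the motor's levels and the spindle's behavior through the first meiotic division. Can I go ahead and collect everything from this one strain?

Best answer: You also need a strain with the same tubulin marker and an untagged motor. Your controls could all pass even if every meiosis I spindle were abnormal, since faulty spindles often still deliver four spores. Plan on seeing a partial version of the mutant phenotype.

Write down that phenotype first, such as protrusions for Pkl1 or monopolar and collapsed spindles for Cut7, and score it directly. Film both strains in rich-medium mitosis, mating-medium mitosis and meiosis I. Unmated dividing cells on the mating pad tell you what the medium alone does. Take stacks every minute for three to four hours so that you catch late defects.

Split each trace into assembly, plateau and elongation, then compare duration, length, speed and defect frequency. Quantify your motor, relative to tubulin, only in phases that match. Conclusions about the others need untagged cells or a second tag.

Around 20 cells per group reveal large shifts, but zero defects in n cells still allows a frequency near 3/n. This advice rests on few constructs, so yours may behave differently.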